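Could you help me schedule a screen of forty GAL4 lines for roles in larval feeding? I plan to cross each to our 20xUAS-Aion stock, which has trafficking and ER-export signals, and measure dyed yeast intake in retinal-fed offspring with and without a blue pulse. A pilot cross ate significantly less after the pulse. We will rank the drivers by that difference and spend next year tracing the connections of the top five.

Schedule a switch to 5xUAS-Aion first. With those signals, 20xUAS can impair unlit larvae, shrinking the difference you rank by and pushing important neurons off your shortlist. Your pilot's significance cannot exclude this.

For every cross, compare unlit, retinal-fed offspring with driver-only and effector-only controls. Where intake is abnormal, block stray light, close the channel with 595 nm light, and retest. Lower expression if the deficit persists, and rank only crosses with normal baselines. Evidence for 5xUAS covers just one neuron type, so check weak responders with GtACR1 before discarding them.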